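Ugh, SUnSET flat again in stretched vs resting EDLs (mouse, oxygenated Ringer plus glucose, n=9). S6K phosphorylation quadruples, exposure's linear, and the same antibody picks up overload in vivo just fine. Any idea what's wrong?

My best bet is your Ringer. Stretch can activate S6K in a bath that doesn't support a detectable rise in synthesis, and yours lacks the amino acids that the circulation supplies during overload. I'd work through these in order:

1. Change the medium. Use high-glucose DMEM (25 mM), gassed with 95% oxygen and 5% carbon dioxide. Just adding amino acids may not work, since synthesis can stay flat even in Krebs with glucose and 1× MEM amino acids, and which DMEM ingredient matters is unknown. Equilibrate for 30 minutes, and keep insulin and serum out so that the baseline stays low.

2. Check the timing. Give 1 µM puromycin for the final 30 minutes of a 90-minute intermittent 15% stretch. Signaling can precede synthesis, so if that's flat, label one to two hours after stretch. Hold the controls at resting length for the same total time.

3. Check oxygenation. A hypoxic core restrains translation, and raised phospho-AMPK or phospho-eEF2 in your existing lysates would be a clue. EDLs of about 10 mg or less and a 30 °C bath both help.

For a quick test, run three or four stretched and resting pairs in DMEM, plus a few resting pairs with and without 100 nM insulin. If stretch now raises labeling, carry on. If only insulin works, move the labeling window, and if neither does, look at oxygenation. Should stretch remain flat after that, its acute effect may be too small for SUnSET, and I'd use radiolabeled phenylalanine in DMEM or return to loading in vivo.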